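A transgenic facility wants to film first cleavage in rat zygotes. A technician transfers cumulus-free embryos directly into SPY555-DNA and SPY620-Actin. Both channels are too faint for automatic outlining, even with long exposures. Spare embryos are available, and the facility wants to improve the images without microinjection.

**1. What is worth testing before more dye or light?**

Test removing the zona pellucida, since higher doses can perturb division. Despite the dyes' small size, removal reportedly makes mouse zygotes much brighter. That is one laboratory's qualitative finding, and it may not hold in rats.

**2. How should the technician test it?**

Watch some zygotes in acid Tyrode's just until the zona dissolves, then wash them immediately and gently in rat embryo medium. Stain them alongside intact siblings, borrowing the mouse conditions: 500 µL medium, SPY555-DNA at 1:1,000, SPY620-Actin at 1:2,000, and 1.5 hours without oil at 37°C in humidified 5% CO₂. Mount in each dye at 1:1,500, add oil, and use matching, unsaturated settings. For each channel, divide background-subtracted zona-free intensity by the intact equivalent. Check cleavage against unstained embryos of both preparations.

**3. If removal helps, can the old exposures stay?**

They must be retested, because they may saturate brighter embryos and give unnecessary light. Pilot on zona-free rat zygotes, allowing for chromosome condensation.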